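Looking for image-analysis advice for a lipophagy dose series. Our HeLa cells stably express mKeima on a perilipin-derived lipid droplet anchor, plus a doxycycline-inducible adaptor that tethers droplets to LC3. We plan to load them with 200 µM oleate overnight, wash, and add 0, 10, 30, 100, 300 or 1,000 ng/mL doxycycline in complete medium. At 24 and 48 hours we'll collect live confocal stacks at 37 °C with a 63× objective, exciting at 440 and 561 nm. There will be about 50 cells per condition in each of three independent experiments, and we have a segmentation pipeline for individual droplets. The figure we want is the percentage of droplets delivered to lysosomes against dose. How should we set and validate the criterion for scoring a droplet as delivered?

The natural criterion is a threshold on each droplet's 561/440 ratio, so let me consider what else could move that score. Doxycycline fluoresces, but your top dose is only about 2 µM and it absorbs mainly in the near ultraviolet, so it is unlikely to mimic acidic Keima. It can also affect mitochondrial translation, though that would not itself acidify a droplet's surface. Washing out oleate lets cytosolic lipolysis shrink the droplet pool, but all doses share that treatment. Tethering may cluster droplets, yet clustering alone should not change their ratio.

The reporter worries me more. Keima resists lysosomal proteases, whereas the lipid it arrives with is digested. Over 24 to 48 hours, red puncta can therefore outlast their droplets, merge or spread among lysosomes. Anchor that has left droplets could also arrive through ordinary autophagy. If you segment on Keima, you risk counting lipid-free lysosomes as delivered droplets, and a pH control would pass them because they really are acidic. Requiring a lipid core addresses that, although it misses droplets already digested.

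There is one more thing your doses are meant to change, which is how much lipid the lysosomes receive. Reading the ratio as delivery assumes that a heavily loaded lysosome behaves like a lightly loaded one, so validation at one dose need not carry over to another.

Nothing in your design says that assumption fails. It is an observed behaviour of these systems, beyond what I could infer, that forced droplet uptake can weaken acidification and trigger lysosomal exocytosis. The evidence is mainly from synthetic tethers in cell lines, which is your setting. An apparent plateau could therefore reflect poorer detection while delivery keeps rising.

So I would count a droplet as delivered when its stained core lies within a tagged LAMP1 boundary in three dimensions, whatever its colour. Keep those channels separable from Keima. For every dose and time, check how many enclosed droplets fall below a common ratio cutoff, set at the 99th percentile in cells briefly neutralised with ammonium chloride. Plot enclosure as your main curve and the acidified fraction beside it, with experiments as replicates. A widening gap would reveal the bias. Label the axis as the percentage of remaining droplets inside lysosomes, and measure triglyceride released into serum-free medium in parallel wells to see whether cargo is also leaving.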